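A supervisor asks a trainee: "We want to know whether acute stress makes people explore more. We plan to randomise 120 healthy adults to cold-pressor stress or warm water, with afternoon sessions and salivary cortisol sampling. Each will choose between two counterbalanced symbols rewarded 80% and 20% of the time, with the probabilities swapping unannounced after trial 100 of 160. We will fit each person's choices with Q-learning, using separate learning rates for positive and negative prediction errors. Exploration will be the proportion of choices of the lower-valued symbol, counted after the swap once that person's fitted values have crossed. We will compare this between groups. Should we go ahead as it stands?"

Let's start with what adds one to our exploration count: after the fitted values cross, someone picks the symbol that the model now rates lower. That will usually be the symbol that paid 80% for the first hundred trials. We would record the same choice if they were checking it for information, returning to it out of habit or pressing carelessly.

Randomisation handles baseline differences between people, counterbalancing handles symbol preference, and afternoon sessions with cortisol sampling let us verify the stress response. None of these tells us why the old symbol was chosen.

We might worry that stressed people simply learn the reversal more slowly. Waiting for each person's values to cross, with separate learning rates, goes some way towards handling that. But those values are inferred from the same choices, and our model has no term for repeating a well-practised response. Someone who has learned that the old symbol is worse, yet keeps slipping back to it, will be fitted with distorted learning rates or scored as exploring. The crossing also determines how many of the last 60 trials we count, and the most persistent people may contribute few or none.

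Could this differ between groups? Acute stress can plausibly alter both habitual responding and attention, so we could obtain a clear increase in our score with no increase in exploration. Adding a perseveration term would help, but with two symbols and one reversal, the lower-valued option is both the old habit and usually the one sampled less recently. We would be asking the model to separate explanations that the task largely ties together.

So we should not go ahead as it stands, because we run a serious risk of reporting perseveration or lapses as exploration. We should keep the stress protocol and use short games with fresh symbols, where forced samples vary information independently of reward and either one or several free choices remain. Our measure would then be how much more often people choose the less-known option when they have later choices in which to use what they learn.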